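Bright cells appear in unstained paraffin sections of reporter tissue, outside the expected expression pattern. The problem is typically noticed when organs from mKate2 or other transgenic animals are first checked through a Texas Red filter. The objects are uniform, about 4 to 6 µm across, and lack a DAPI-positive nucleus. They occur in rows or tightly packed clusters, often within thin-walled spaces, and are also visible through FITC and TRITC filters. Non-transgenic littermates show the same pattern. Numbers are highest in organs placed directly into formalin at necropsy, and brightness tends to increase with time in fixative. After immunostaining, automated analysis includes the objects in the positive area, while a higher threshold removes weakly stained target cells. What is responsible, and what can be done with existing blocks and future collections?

These are almost certainly red blood cells. Their size, lack of nuclei and arrangement within vessels all fit, and their presence in non-transgenic littermates excludes the reporter. Formaldehyde reacting with haemoglobin and other proteins produces broad autofluorescence that increases with fixation. An adjacent H&E section will confirm their identity.

For existing blocks:

1. Try a quencher such as TrueVIEW, which targets red cell and aldehyde fluorescence, for 2 to 5 minutes after immunostaining. A cheaper option is 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, although it adds far-red background. Check that weak target cells survive either treatment.
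2. If that is insufficient, bleach before staining with 4.5% hydrogen peroxide and 20 mM sodium hydroxide in PBS under bright white light, twice for 45 minutes. Test epitope survival and section adhesion first, and plan to detect the reporter by antibody.
3. Move weak targets to a far-red dye, where red cells are usually dimmer. Chromogenic staining with a peroxidase block is a dependable fallback.
4. Exclude the cells during analysis instead of raising the threshold. Leave FITC unstained, use it to build a red cell mask, and remove that area from the measurement. This may also rescue existing images.

For future collections:

1. Perfuse with PBS until the liver pales, typically 10 to 20 mL at about 5 mL per minute for an adult mouse, then follow with fixative. Heparin at 10 U/mL in the PBS helps prevent clots.
2. Where perfusion is impossible, exsanguinate and rinse the sliced organs in PBS before fixation.
3. Fix slices 3 to 4 mm thick for a consistent 24 hours or so in neutral buffered formalin, then transfer to 70% ethanol.

Spleen and marrow retain red cells despite good perfusion, so expect to keep masking there. Include an unstained section and a non-transgenic control in each batch.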